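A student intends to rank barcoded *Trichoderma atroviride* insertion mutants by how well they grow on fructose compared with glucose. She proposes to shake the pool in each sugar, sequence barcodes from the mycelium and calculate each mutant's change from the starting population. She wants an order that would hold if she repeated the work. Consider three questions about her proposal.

**How well should her replicates agree?**

They will agree poorly. Against the starting population, liquid mycelium gives correlations near 0.1, while new conidia from agar give around 0.6.

**Must plates therefore rank fructose against glucose better?**

No. The cause is unresolved, and subtracting glucose scores could reduce their advantage.

**What should she do?**

She should try both sugars in both formats in triplicate, with one spore pool and identically prepared starting samples. If fructose-versus-glucose scores clearly favor plates on correlation, scatter and known-mutant depletion, she should screen spore to spore.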